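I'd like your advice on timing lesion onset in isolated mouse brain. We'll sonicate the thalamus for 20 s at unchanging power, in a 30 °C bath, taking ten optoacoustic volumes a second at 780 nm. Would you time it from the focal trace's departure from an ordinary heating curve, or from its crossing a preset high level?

A level crossing presumes that the transition adds to the signal. Yet a transition that hinders delivery of the probing energy can subtract from it, so the level may never be reached.

Coagulation probably does this by scattering your excitation light. The focal trace can turn down with most of the exposure still to run, and end beneath its surroundings. You could record "no lesion" for a coagulated thalamus.

Go with the departure, and expect it to be downward. Normalise to 10 s of baseline and average within ellipsoidal shells 0.25–0.5 mm thick, leaving out voxels that decline from the start. Take the moment when the innermost shell turns from rising to falling, before switch-off, as probable onset. This timing lacks independent verification and other groups' results vary, so stop some sonications before the turn and some after it, and compare their histology.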